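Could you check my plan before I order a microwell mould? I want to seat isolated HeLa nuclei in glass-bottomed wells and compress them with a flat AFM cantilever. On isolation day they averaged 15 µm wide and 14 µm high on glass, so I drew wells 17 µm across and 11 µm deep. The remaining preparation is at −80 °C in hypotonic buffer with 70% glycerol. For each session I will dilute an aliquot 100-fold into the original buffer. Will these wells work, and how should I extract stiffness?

Your drawing uses fresh nuclei, but the wells will hold nuclei stored frozen in glycerol. These can remain about a quarter narrower and a third shorter after dilution. Yours could sit below the rim, out of the cantilever's reach.

1. For planning, multiply fresh width by 0.74 and height by 0.67, giving about 11.1 and 9.4 µm. Apply your allowances afterwards. The same clearance and protrusion call for wells roughly 13 µm across and 6.5 µm deep.

2. Before ordering, replace those estimates with measurements. This matters most, because the factors rest on thin evidence and slow recovery is uncertain. Split one preparation and measure at least 20 fresh and 20 thawed nuclei in the final buffer, on your intended surface. Repeat at your working delay after thawing.

3. Measure width and height separately, since adhesion flattens nuclei. Average the long and short optical axes for width. For height, take the difference between AFM contact positions on the nucleus and the neighbouring glass.

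4. Design around the thawed distribution. Individual widths can differ by several micrometres, so consider more than one well size.

5. Fit each compression curve using that nucleus's own dimensions. With R as half its width and h as its height, estimate the adhesive contact radius as √(R(2R − h)). Use this in a two-plate contact model that includes adhesion.

6. Compare stiffness only at matched storage history, indentation and frequency, and plot it against size. Apparent modulus tends to scale roughly as R^−2.2 across cell lines, so shrinkage might double it. That is an extrapolation, which you should check with a fresh control.

Thawed nuclei can still show the familiar softer, more viscous response at shallow indentation, so normal-looking curves do not establish normal size. If you switch to fixation, freezing whole cells or another storage medium, do not carry these factors over.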